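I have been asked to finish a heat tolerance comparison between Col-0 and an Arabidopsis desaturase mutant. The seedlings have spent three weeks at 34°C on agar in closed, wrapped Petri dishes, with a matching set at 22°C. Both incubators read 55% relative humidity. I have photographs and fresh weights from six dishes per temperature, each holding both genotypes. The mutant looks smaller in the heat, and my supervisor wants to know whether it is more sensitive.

I will test whether heat reduces weight proportionally more in the mutant than in Col-0, using the data as they stand.

Three weeks at 34°C did make me look twice at that 55%. Potted Arabidopsis kept above about 32°C for weeks needs at least 80% humidity, probably because leaves in hot, drier air lose water faster than roots replace it. Poor growth in pots at this setting would not establish a heat limit. These seedlings, however, grew inside closed dishes, where the agar keeps the air near saturation. The incubator reading does not describe the air around their leaves, so I have no reason to repeat the run with a humidifier.

For each dish, I will subtract the mean log weight of Col-0 from that of the mutant. I will then compare those differences between temperatures, treating dishes as replicates, and report a confidence interval. If the mutant falls clearly further behind at 34°C, I will call it more heat sensitive under these plate conditions.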